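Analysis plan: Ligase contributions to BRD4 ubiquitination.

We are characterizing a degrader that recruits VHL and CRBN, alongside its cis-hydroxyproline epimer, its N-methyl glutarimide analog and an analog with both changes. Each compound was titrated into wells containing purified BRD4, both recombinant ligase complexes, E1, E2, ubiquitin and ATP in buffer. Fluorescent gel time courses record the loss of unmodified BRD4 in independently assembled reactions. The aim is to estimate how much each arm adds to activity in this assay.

We will compare the parent directly with its disabled analogs. That comparison can mislead in living cells, where an epimer may enter or accumulate more readily and compensate through its remaining arm. These reactions contain purified proteins in buffer, with no membrane to cross or compartment to fill. The experimenter sets the concentration that reaches the ligases, so knockout lines and live-versus-lysed engagement measurements are unnecessary.

1. We will subtract gel background and express unmodified BRD4 as a fraction of its time-zero signal, using exposures within the detector's linear range.

2. We will check that the doubly modified analog behaves like vehicle. Any activity above that baseline will be investigated before the other compounds are interpreted.

3. For each compound and concentration, we will fit F(t) = 1 − A × (1 − exp(−λt)), where A is the fraction eventually modified and λ is the rate constant. We will inspect residuals for a lag or other poor fit.

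4. We will plot λ against concentration to estimate the plateau, λmax, and the concentration giving half that rate. High doses at which activity turns downward will be shown but omitted from this fit.

5. The benefit of the VHL arm will be calculated as 1 − λmax(epimer)/λmax(parent). The benefit of the CRBN arm will use the N-methyl analog in the numerator. We will describe these as shares only if the two single-arm plateaus sum approximately to the parent's.

6. We will calculate these quantities for each independent replicate and report their means with confidence intervals. If parent and epimer agree in both rate and potency, with suitably narrow intervals, we will conclude that the VHL arm adds no detectable activity under these conditions.

The conclusions will apply to ubiquitination at the enzyme concentrations used, which will be reported with the estimates.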